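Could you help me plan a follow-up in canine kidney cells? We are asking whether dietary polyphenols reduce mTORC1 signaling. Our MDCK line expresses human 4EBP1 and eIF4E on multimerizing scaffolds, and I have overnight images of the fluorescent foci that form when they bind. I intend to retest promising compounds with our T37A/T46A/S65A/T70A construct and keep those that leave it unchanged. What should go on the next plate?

Change your selection rule first, and keep compounds that increase foci with both constructs. Those four substitutions leave the sensor responsive to mTORC1 inhibition, so your rule could eliminate exactly what you are seeking.

Plate wild type, your current mutant and two new controls. For constant binding, use 4EBP1 whose serines and threonines have all become alanines. Swapping the RAIP docking residues for alanines is a less thoroughly tested option. For absent binding, use Y54A/L59A, where new foci would point to aggregation.

Expose all four to vehicle and Torin1 before trying polyphenols. Begin with 50 nM for roughly 12 hours, adjusting until wild type responds strongly. Vary expression with an inducible promoter, group cells by intensity, and record the share with more than ten foci in triplicate samples of about 50 cells. Your constant-binding control passes if both treatments give the same high score.

The evidence comes from two human lines and other groups' results vary, so use this plate to verify your mutant's behavior in MDCK. Finally, confirm polyphenol hits by immunoblotting native phospho-S6K and phospho-4EBP1.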